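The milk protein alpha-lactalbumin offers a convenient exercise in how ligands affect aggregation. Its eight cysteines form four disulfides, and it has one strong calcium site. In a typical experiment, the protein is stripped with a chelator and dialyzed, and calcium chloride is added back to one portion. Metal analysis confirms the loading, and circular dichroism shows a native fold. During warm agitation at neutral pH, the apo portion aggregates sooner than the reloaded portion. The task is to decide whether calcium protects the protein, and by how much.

A comparison of apo and reloaded protein assumes that reloading changes nothing except the bound metal. That assumption can fail when copper is added to a protein with free cysteines, because copper catalyzes thiol oxidation that metal analysis and activity assays miss. Here the added ion is calcium, which is redox-inactive, and the cysteines are already paired. The two portions can be compared directly in the ordinary way.

First, match the samples for protein concentration, pH and ionic strength. Use the same temperature, volume and agitation throughout. This matching deserves the most care, because aggregation rates are sensitive to all of these variables and the stability of the apo form depends strongly on salt.

Second, run several replicates of each portion together, with buffer blanks both with and without calcium. Subtract the appropriate blank from each trace.

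Third, choose one definition of lag time and apply it to every curve. A common choice is the time at which the tangent to the steepest part of the rise crosses the starting baseline. If a replicate never rises, record its lag as longer than the run and keep it in the data set.

Fourth, express protection as the median lag of the reloaded protein divided by the median lag of the apo-protein. Show the spread of the replicates as well, since nucleation varies between wells. If most reloaded replicates stay flat, use the run length in the numerator and report the ratio as a lower bound.

Finally, state the result together with the measured calcium content and the assay conditions. A reproducible ratio above one means that calcium binding delays aggregation under those conditions. This agrees with the known ability of calcium to stabilize the folded protein, which leaves fewer partly unfolded molecules available to associate.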